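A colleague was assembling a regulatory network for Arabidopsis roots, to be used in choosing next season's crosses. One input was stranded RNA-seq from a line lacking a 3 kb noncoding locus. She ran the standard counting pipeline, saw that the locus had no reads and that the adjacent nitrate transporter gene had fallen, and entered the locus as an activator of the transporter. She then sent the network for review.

Review: Hold that connection until you have seen the coverage. Deleting DNA can remove terminators on either strand while leaving unannotated promoters working. A newly extended RNA running antisense through the transporter might lower its expression, and the counting pipeline would hide this. Plot unique root reads separately by strand, for wild type and mutant, through both flanking genes at a scale that shows faint signal. If mutant-only transcription reaches the transporter, record an allele effect with normal function unresolved. Restoring a terminator would test whether the extension causes the drop.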